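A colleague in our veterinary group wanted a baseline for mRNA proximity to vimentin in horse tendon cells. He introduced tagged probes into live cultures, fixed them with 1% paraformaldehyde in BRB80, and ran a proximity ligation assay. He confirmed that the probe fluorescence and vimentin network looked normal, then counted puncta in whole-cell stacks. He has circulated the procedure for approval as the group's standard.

Review: The staining check cannot validate this procedure. Paraformaldehyde can leave both stains looking normal while reducing the ligation signal between them, and BRB80 does not prevent this. His baseline may be too low.

Since hybridization finished in the living cells, he should fix for vimentin. I recommend 15 minutes of recovery in medium, 10 minutes in methanol and 2 minutes in acetone, both at −20 °C, then three PBS washes. Expect more puncta without a noticeable loss of probe signal.

Support for this is narrow, so he should test it against his current procedure on about 30 tendon cells each, then repeat. The readout should be puncta divided by probe volume, with probe volume also checked for RNA loss. Under each fixative, untagged probes should show about 0.2% or less of their volume overlapping ligation signal, and 4 hours in 6 mM acrylamide should nearly eliminate puncta. We should adopt whichever gives more specific signal while preserving RNA and filaments.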